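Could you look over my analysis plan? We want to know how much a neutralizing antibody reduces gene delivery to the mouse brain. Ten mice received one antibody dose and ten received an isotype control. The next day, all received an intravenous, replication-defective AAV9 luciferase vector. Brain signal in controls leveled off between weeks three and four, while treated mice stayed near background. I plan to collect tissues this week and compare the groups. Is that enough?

Yes, go ahead. Clear early scans mislead when an antibody restrains a neurotropic virus that keeps replicating. Such a virus can rebound two to three weeks after dosing and kill even immunocompetent mice over two months after infection. That work needs months of follow-up at each dosing time. Earlier dosing usually does better, but labs' results are mixed, so you would check your own model.

Your vector is replication-defective, however. It cannot multiply at the injection site and spread as antibody wanes, and your controls have already reached their plateau. Week four is a suitable endpoint.

Measure photon flux in identical brain regions at a consistent time after luciferin. Treat each mouse as one observation, compare log-transformed flux with Welch's t test, and report the fold reduction with its confidence interval. If treated readings are indistinguishable from background, present the reduction as a lower bound. Then collect the brains as planned and confirm reduced delivery by measuring vector genomes with qPCR.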